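An analyst used to separating free mRNA from lipid nanoparticles by capillary electrophoresis would assume that free plasmid also gives its own peak. In fact, plasmid moves with the particles, so a leaky preparation can appear fully encapsulated. Changing the separation brings the free DNA into view. In general, one position on one scale may hold several species, and measuring it more precisely will not divide them.

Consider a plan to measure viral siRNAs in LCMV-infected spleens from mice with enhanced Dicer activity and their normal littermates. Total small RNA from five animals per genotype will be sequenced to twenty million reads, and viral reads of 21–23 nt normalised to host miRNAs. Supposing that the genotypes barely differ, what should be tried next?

Here too, a single interval stands for a single product, so an unrelated contributor would raise both totals and shrink any fold difference. Travelling with the siRNAs are RNAs from viral 5′ ends, recognisable by a non-templated G. They are commonest at 20 nt, reach into the counted range, and apparently owe little to Dicer. They could obscure a real genotype effect, although there may be none to find.

Purifying RISC would not help, because they come through it. Whereas the analyst needs a new separation, this case needs a new alignment. Map 18–32-nt reads in local mode to a reference with complete termini, accept up to three soft-clipped bases, and use full read lengths. Tally terminal reads bearing the extra G on their own. Avoid masking the termini, which would sacrifice likely siRNAs as well. Then compare genotypes with and without that tally. If no 22-nt peak emerges on both strands, as may happen in spleen, report only candidate siRNA-sized reads.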